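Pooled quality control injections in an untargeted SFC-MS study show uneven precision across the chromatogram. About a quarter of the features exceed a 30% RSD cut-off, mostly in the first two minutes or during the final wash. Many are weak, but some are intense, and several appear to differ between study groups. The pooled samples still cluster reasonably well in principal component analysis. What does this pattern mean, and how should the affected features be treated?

This pattern suggests local measurement problems in an otherwise usable run. Early features can suffer from spray pulsing in CO2-rich mobile phase, injection solvent effects and suppression, while wash features coelute with accumulated matrix and background. Weak features may just be noisy, but intense ones suggest misintegration, saturation or, if early, pulsing, even with make-up flow and steady retention. PCA clustering can hide all of this.

Inspect the intense features, correct their integration, and plot QC areas against injection order. Correct smooth drift with cross-validated QC-based LOESS, remove blank-dominated features, then reapply the 30% cut-off regardless of group differences and report the exclusions. Avoid normalising to an erratic early standard, which spreads its noise.

Treat failing features that differ between groups as leads only. Check for confounding with run order, and whether pooling diluted a group-specific compound to near noise. Remeasure promising ones with a targeted method that elutes them away from both regions. For early ones, test whether more initial modifier steadies areas without losing separation.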